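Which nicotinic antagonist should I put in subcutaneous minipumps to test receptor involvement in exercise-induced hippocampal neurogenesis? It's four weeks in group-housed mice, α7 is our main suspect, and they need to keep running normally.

I'd use mecamylamine for the subcutaneous pumps, because it enters the brain well and suits chronic infusion. It tests nicotinic involvement generally, though, and is weaker at α7, so a negative result won't clear your main suspect. Methyllycaconitine (MLA) is more selective, but its limited brain entry may leave most hippocampal α7 receptors unblocked. Its success systemically varies between labs, so trust a negative result only if ex vivo radioligand binding confirms nearly full brain occupancy in a few pump-implanted mice.

Start with a one-week mecamylamine pilot at about 1 and 3 mg/kg/day in saline. Choose a dose that blunts nicotine-induced hypothermia without reducing running or causing constipation or weight loss. A 28-day pump delivering 0.11 µL/hour needs about 28 mg/mL to give a 25 g mouse the higher dose.

For α7 itself, there are two better options:

- Intracerebroventricular MLA suits blockade restricted to adulthood. Use a low-profile cannula under the skin, and confirm stability at 37°C.
- Knockouts avoid pumps altogether, although baseline neurogenesis may differ, so inducible deletion is preferable if available.

Include sedentary and running groups with both drug and saline pumps. Allow several days of recovery, which count against pump life, and return mice to their original cagemates, checking for chewed wounds.

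Track individual running with RFID if possible, since a drug that reduces running will appear to block neurogenesis. Use several cages per condition, and choose open saucer wheels so the pumps don't catch.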